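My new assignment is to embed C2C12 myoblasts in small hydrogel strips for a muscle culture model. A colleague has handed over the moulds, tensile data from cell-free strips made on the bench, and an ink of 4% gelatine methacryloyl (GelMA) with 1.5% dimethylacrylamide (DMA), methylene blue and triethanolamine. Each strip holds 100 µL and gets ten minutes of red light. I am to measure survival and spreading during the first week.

Survival in these gels depends strongly on how warm the cells are while free DMA surrounds them. Ten minutes of light may consume only about a fifth of the double bonds, so hurrying a set strip into warm medium won't protect my myoblasts.

That means the lamp and the washes both belong at 4 °C. I'll find the coolest workable casting temperature without cells, then harvest, mix and cure without delay. Scaling from 3 mL per 50 µL gives me 6 mL of cold medium per strip. I'll wash twice for ten minutes, longer if the strips are thick, and add fresh medium before allowing any warming.

I can't assume the inherited tensile values still apply, as some GelMA formulations stiffen when chilled before illumination. I'll choose one chilling interval, confirm that blanks hold together for an hour at 37 °C, and retest both cold-cured and bench-cured strips.

Protection has little evidence behind it beyond one fibroblast line. After checking that myoblasts tolerate cold, I'll follow both preparations on days 0, 1 and 7.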